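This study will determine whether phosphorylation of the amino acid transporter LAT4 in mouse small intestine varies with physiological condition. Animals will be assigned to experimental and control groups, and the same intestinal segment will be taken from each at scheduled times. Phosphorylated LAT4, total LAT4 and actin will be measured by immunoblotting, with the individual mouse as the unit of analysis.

The analysis depends chiefly on recovering undegraded LAT4, so intact villi will be isolated from washed tissue before lysis. Mucosal scraping is faster but can make an entire cohort unreadable, probably by rupturing cells amid mucus and digestive proteases. Daily phosphorylation changes remain measurable after villus isolation.

Preparation will take place at 0–4°C using PBS without calcium or magnesium. Protease and phosphatase inhibitors will be present during collection, EDTA treatment and lysis.

1. Each segment will be slit open and gently cleaned with a coverslip angled at 45°, keeping the mucosa in place.
2. Pieces of 1–2 cm will be collected in 20 mL PBS and washed three times in that volume, with 10 seconds of hard shaking per wash.
3. Tissue will rotate slowly in PBS with 2 mM EDTA for 30 minutes, after which the solution will be discarded.
4. Villi will be released into 20 mL PBS by five gentle inversions, then into fresh PBS by 15 vigorous inversions. Both fractions will be inspected, and agitation adjusted if necessary.
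5. Villi will be pelleted at roughly 400 × g (about 1,500 rpm) for five minutes, resuspended, and spun at 1,000 rpm for three minutes. The supernatant will be discarded.
6. Pellets will receive two five-second sonications in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Lysates will be cleared at 2,000 × g for 15 minutes. Membranes will be collected from the supernatant at roughly 100,000 × g for one hour, resuspended in 30 µL of the same buffer, snap-frozen and stored at −80°C.
8. Before loading, 15 µg protein will stand in reducing Laemmli buffer for 20 minutes at room temperature.

Groups will be compared on (phospho-LAT4/actin)/(total LAT4/actin), and conclusions will not extend to crypts.

Neither the loss from scraping nor phosphorylation drift during isolation has been quantified. A pilot will therefore check for full-length LAT4 and fragments, with knockout tissue as a specificity control if available.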